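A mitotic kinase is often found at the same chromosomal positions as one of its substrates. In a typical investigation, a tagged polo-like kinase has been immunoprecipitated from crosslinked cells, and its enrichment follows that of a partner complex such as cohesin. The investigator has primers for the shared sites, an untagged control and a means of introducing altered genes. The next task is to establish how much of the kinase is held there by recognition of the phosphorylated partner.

Most investigators begin by mutating the two polo-box residues that grip the phosphate, since this "pincer" substitution cripples phosphopeptide binding in vitro. In cells it may be only a partial defect. With budding yeast Cdc5, expect H641A/K643M to preserve roughly 50–70% of the signal at cohesin sites, even though almost all of that recruitment requires docking. A sound test proceeds as follows.

1. **Alter the peptide-binding cleft.** This choice largely determines the answer. Include the conserved tryptophan: in Cdc5, W517F/V518A/L530A is preferred, and W517F/H641A/K643M also removes nearly all recruitment.

2. **Provide conditional cover.** The preferred allele cannot sustain growth, so express it, tagged and under its own promoter, alongside a repressible wild-type gene. Repress that gene for about 30 minutes during a G1 arrest, and keep it off while releasing the cells into a G2/M block.

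3. **Quantify at informative positions.** Assay several arm cohesin sites, as centromeres have little Cdc5 for their cohesin content. With each term expressed as ChIP/input, the retained fraction is (mutant − untagged)/(wild type − untagged).

4. **Compare protein abundance.** Mutant and wild-type levels should match. Replacing hydrophobic residues can also impair folding, so a loss of signal does not itself establish a need for phosphorylation.

5. **Mutate the partner.** Change groups of candidate priming serines and threonines to alanine, and confirm that the partner remains on chromosomes. Search beyond Cdk motifs. Those in Scc1 are dispensable for recruitment, whereas joint substitution of serines 183, 194, 195, 219 and 220 displaces Cdc5.

The size of the pincer effect is approximate and rests on a single kinase–partner pair. In other systems the pincer may be enough, which can be checked by assaying both allele classes in cells. Cleft mutants may also spare other modes of recruitment, as they do for Cdc5 at subtelomeres.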